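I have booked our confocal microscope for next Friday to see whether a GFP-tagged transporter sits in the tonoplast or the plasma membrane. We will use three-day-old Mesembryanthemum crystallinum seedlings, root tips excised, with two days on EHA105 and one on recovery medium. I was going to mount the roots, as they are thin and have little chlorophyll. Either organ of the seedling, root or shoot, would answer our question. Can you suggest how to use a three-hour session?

In seedlings of this species and age, A. tumefaciens EHA105 produces transient expression chiefly in the cotyledons, while roots remain negative by GUS staining. Excising the tip increases the number of expressing seedlings without making the root a useful place to look. You could spend three hours on dark roots and wrongly reject a good fusion.

Keep the excision, but mount cotyledons. Take them from a dozen or so seedlings. Roughly three in four should have some expression there, although positive cells may be sparse. Survey at low magnification, then examine those cells closely. Use cotyledons infected without the GFP construct to distinguish autofluorescence from signal.

Because the pattern has only modest support, and comes from staining, infect extra seedlings with an intron-GUS construct and stain them whole. Blue cotyledons alongside an absence of GFP would justify investigating the fusion.

Should you later need root cells, try A. rhizogenes A4 or A8196 and image one to two days after co-cultivation. That option is less well established, so check it with the same stain.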